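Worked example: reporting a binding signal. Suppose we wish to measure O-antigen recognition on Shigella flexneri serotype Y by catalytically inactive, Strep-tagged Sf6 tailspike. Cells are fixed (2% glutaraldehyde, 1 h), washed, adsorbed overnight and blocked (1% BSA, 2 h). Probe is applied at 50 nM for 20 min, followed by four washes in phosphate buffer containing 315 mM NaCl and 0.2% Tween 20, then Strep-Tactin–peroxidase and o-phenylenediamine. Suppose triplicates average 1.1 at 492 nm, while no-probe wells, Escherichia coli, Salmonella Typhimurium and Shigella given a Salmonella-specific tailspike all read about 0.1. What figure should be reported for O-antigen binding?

Let's start with what makes the colour. Absorbance at 492 nm measures oxidised o-phenylenediamine, so it follows the peroxidase activity left in the well. We want that to mean conjugate on tailspike on O-antigen, and we can ask what else would produce it.

Could the cells supply the signal themselves? Bacteria have peroxidase activity and a biotinylated protein that Strep-Tactin can bind, and glutaraldehyde can leave reactive groups that capture proteins. But these would also colour the Shigella wells lacking probe or given the Salmonella-specific tailspike. Both read 0.1, so those sources together explain only about a tenth of the total.

Could Sf6 tailspike be sticking to something else on the cells? That interaction would have to survive four salty detergent washes, occur at 50 nM, and be absent from both Salmonella and the very closely related E. coli. We cannot strictly exclude it, but it is a poor explanation beside the protein's known recognition of serotype Y O-antigen. Without that recognition, we would expect about 0.1 in every well. An O-antigen-deficient Shigella strain would give formal confirmation, though our reading does not depend on it.

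Could we be hiding some binding? Glutaraldehyde reacts mainly with amines, and this polysaccharide consists of rhamnose and N-acetylglucosamine, so it should survive fixation. The inactive tailspike will not cut its receptor away. Washing may remove some probe, but a trimer on densely packed chains can rebind readily, and plenty has evidently stayed. Such losses only mean that we are measuring retained probe under these conditions.

We subtract 0.1 from 1.1 and report a background-corrected absorbance of about 1.0 at 492 nm, with the spread of the triplicates, as the O-antigen binding signal. The raw reading is about eleven times background. It is a relative measure of specific binding and does not give an affinity or a number of sites.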